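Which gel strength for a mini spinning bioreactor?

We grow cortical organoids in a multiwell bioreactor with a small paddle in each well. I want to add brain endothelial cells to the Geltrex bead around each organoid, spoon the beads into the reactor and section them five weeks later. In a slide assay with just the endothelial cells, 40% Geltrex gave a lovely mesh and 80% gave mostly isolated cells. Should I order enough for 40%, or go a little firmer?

Best answer: Start at 80%, mixing 20 µL of cold Geltrex with 50,000 cells in 5 µL per organoid. The bead is only a temporary carrier. As it degrades and the organoid grows, the cells land on the tissue and connect there, so your slide assay doesn't disqualify 80%. Meanwhile, the bead must survive spooning and stirring, and even 60% breaks easily in shaken culture. This advice rests on limited experience with shakers, so try neighboring concentrations in your reactor, counting intact beads and staining organoids for CD31. Dilute only if those networks are inadequate and softer beads hold together.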